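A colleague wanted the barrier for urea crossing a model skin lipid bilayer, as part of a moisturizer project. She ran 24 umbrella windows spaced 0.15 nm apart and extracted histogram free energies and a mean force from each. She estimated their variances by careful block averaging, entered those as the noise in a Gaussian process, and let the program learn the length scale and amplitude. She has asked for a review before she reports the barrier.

The main change I recommend is to infer two noise variances along with the kernel, one for histogram values and one for mean forces. Block averaging measures sampling error, but residuals also contain kernel mismatch, numerical error and unmodeled correlations. Given too little noise, the fit can shorten its length scale to chase them and spoil the barrier. Longer runs shrink the block variances without removing the mismatch.

She should refit as follows.

1. Stack the histogram values and mean forces, expressed as free energy derivatives, into y. Build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives.
2. Set C = K + blockdiag(σf²I, σd²I), plus tiny jitter, leaving both σf and σd unknown.
3. Put broad normal priors on the logarithms of ℓ, w, σf and σd, scaled to the spacing and observed energies and forces. Allow noise well above the block estimates.
4. Marginalize window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.
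5. Add the log priors to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
6. Run the No-U-Turn sampler with four dispersed chains, 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200.
7. Average the profiles over draws. Their total covariance is the average conditional covariance plus the covariance of the conditional means.

She should expect inferred noise above her block errors, and investigate multiple modes or a length scale far below 0.15 nm. Uncertainty should grow when she drops windows or shortens trajectories. Evidence for this noise treatment is limited, so she should also compare with weighted histogram analysis where sampling is good. Even sampled error bars tend to be too small, and a zero prior mean lowers barriers when windows are sparse.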